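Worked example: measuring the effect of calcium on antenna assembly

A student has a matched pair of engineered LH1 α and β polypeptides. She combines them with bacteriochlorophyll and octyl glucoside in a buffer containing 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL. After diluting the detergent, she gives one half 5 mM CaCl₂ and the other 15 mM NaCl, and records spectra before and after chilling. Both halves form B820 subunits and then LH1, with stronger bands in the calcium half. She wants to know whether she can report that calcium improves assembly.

She can, and the ordinary comparison of the two halves is the right analysis.

Such comparisons can mislead when the buffer carries much salt. A marginally stable construct may lose all detectable calcium-free assembly at an ionic strength of only about 0.06 M, so that a helpful ion looks essential. Her buffer, however, contains only Tris. From I = ½Σcz², where c is each ion's molar concentration and z its charge, it contributes about 0.015 M. Either addition brings the total to about 0.03 M. The halves are therefore matched at low ionic strength, and calcium-free assembly is there to be measured. She can proceed with the spectra she has.

1. Subtract the buffer baseline from each spectrum, treating both halves alike.

2. In the spectra taken before chilling, read the B820 band near 820 nm and the free pigment band near 780 nm. Divide the first by the second, allowing for their overlap.

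3. In the chilled spectra, read the LH1 band at its own maximum and divide it by the free pigment band.

4. For each stage, divide the ratio with calcium by the ratio without it. This gives the fold change in assembled complex relative to free pigment.

5. Record the LH1 peak wavelengths separately. Calcium can increase the amount of complex without moving its peak, so an unchanged wavelength does not weaken the conclusion.

6. Report that calcium enhances assembly, giving the fold changes, the ionic strength, the detergent concentration and the temperature.

Because both halves formed LH1, she can also state that this pair does not need added calcium under her conditions. There is no reason to change the buffer or repeat the reconstitution in another one before drawing that conclusion.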